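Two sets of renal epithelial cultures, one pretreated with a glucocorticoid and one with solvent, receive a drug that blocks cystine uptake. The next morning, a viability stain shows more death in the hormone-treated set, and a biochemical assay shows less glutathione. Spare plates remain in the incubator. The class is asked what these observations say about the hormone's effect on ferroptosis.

A glucocorticoid can push ferroptosis in two directions, weakening antioxidant defenses while inducing ferritin through its receptor and reducing reactive iron.

Question 1: Must the treated plates still look worse this evening?

No. It is natural to expect controls merely to catch up, but they can pass the treated cultures in total death. With dexamethasone and erastin, several hours can change the answer, apparently because iron restriction comes to outweigh glutathione loss.

Question 2: How should the spare plates be used?

Read them at intervals until control death is widespread. For every replicate and interval, divide the living fraction in the hormone group by that in the solvent group. A quotient under 1 means sensitization, and one over 1 means protection. Report a reversal only when both occur and the treatment-by-time interaction supports it.

Question 3: What would explain a change in direction?

Measure labile iron and ferritin with glutathione at both stages, including hormone-only cultures. Ferritin alone is insufficient because it can increase before protection appears. Since the evidence is limited to one line and the mechanism is correlative, check whether silencing ferritin removes the benefit.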